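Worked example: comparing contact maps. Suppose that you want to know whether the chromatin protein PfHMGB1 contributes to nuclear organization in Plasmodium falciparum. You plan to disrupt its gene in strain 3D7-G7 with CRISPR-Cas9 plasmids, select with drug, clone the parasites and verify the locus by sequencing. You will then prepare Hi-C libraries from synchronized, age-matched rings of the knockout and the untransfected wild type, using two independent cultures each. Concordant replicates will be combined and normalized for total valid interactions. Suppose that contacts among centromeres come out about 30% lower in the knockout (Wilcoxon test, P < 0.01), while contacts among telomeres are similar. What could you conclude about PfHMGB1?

I'll follow the knockout parasite through its history, since it has lived differently from its control. It is electroporated or takes up plasmid, endures drug selection, and is diluted to a single cell. Could that treatment loosen its centromeres? The stress is real, but cloning and expansion take weeks, and every 48 hours or so the parasite replicates its chromosomes, gathers its centromeres for mitosis and builds new nuclei. To explain a 30% loss, the disturbance would have to survive many such rebuildings and spare the telomeres. I think that unlikely. Cloning can fix a particular var expression state, but that would mainly affect heterochromatic contacts.

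Next I picture its final hours. Its nucleus reorganizes after invasion, so a younger or older ring could give a different map. However, both lines are synchronized and age-matched, and a substantial offset would have to recur in independent cultures. At harvest, both experience the same brief handling before fixation holds their contacts in place, so I am still measuring comparable rings. Similar telomere contacts also argue against a generally poorer library or a scaling error.

I would conclude that PfHMGB1 contributes to normal centromere clustering in ring-stage parasites, with no detectable requirement for telomere clustering. The 30% describes relative contact frequency averaged over the population, and it does not tell me whether the protein bridges centromeres directly or acts through other chromatin changes. Restoring the gene would strengthen the attribution, but the comparison supports that reading as it stands.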